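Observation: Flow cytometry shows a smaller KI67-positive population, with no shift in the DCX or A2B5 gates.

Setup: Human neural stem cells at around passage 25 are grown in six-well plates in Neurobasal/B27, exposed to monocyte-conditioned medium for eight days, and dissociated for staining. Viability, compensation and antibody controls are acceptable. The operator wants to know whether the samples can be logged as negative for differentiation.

Possible cause: The culture conditions may have prevented a response before harvest, in which case redrawing gates or collecting more events will not recover it. Neurobasal/B27 can mask increases in both lineage markers, and prolonged passaging can remove the A2B5 increase. KI67 can drop in either case, so it does not validate the differentiation readout.

Action:

1. Restart with cells below passage 10 in KnockOut DMEM/F-12 supplemented with 2% B27. Seed sister wells in Neurobasal/B27.

2. Dose both from one conditioned batch at 5%, 12.5% and 25% for eight days. Provide a matching incubated cell-free control for every dose and a known inducer for each base.

3. Dissociate and stain all samples identically, and repeat independently.

4. Model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment), and inspect the interactions.

Reporting: Label existing results with their medium and passage, noting possible masking. Log a negative if young cells remain unchanged in both bases while the inducer succeeds. The preferred settings are provisional and need confirming in your line.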